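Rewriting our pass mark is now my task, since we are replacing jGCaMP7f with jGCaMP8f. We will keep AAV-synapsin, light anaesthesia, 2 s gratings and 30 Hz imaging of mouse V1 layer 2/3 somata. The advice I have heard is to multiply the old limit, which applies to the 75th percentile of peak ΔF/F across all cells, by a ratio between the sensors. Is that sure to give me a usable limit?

No, rescaling is only the first thing to try. The drop itself is established: in this preparation, 8f gives roughly 0.4 times the 7f grating peak at that percentile, despite its larger single-spike response.

I will record 8f controls with our gratings at 30 Hz, keep the analysis unchanged, and multiply the old limit by their summary divided by our 7f summary. I expect a much lower limit that healthy controls clear. I will adopt it if they do, and otherwise set the pass mark directly from their range.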